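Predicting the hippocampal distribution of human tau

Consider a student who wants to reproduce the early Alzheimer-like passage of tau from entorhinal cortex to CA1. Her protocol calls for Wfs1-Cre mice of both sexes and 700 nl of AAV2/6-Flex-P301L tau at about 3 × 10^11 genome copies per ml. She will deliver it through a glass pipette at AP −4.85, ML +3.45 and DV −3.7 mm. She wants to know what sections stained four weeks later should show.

The depth of −3.7 mm is the telling detail. Although Wfs1 neurons are known for projecting to CA1, an injection this ventral should produce dentate gyrus tau with weaker CA1 labeling, even when Cre acts correctly. Driver and depth together set the destination.

For CA1-selective spread, she should keep AP and ML unchanged and raise the tip to DV −3.3 mm. Because this guidance rests on little evidence, she should first trace axons from both depths with a Cre-dependent reporter, then verify every experimental placement and analyze dorsal and ventral cases apart.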